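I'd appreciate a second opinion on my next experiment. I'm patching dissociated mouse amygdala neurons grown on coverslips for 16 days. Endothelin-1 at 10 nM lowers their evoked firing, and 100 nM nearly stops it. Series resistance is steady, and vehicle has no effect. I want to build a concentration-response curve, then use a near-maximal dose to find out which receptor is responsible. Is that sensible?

Yes, go ahead. Nanomolar endothelin-1 causes trouble in acute slices, where it constricts blood vessels and disturbs the recording enough to mimic inhibition. Your dissociated cultures have no vessels, so the ceiling of about 200 pM used for slices does not apply.

Run half-log steps from about 10 pM to 100 nM, extending upward if the response has not leveled off. Use a separate coverslip for each application, since the peptide can wash out slowly, and interleave vehicle recordings of equal length. Measure spike frequency and threshold current with 500 ms pulses over a current range suited to your cells. Keep your usual quality criteria, such as series resistance staying within 15% of its starting value.

Normalize each cell to its baseline, replicate across independent cultures and fit a Hill curve. Then challenge a near-maximal dose with BQ-788 for ETB and BQ-123 for ETA, at concentrations sufficient to compete while remaining selective. Include each antagonist alone to catch effects on baseline firing. You can read selective block as evidence that the receptor mediates the inhibition in your cultures.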